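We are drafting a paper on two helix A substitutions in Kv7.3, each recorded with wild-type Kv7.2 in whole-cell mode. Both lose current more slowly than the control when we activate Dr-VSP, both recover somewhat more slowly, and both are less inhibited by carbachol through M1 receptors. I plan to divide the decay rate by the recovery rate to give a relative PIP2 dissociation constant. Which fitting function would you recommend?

Use half-times, since these curves can be sigmoidal, and leave out the dissociation constant. Whenever decay slows more than recovery, your quotient will imply tighter binding, even for a channel that needs more PIP2. Carbachol offers no independent support, because such a channel can resist receptor-driven depletion too.

One further experiment should set the direction. Express all three heteromers with and without PIP5K, the PIP2-producing kinase, without changing channel DNA or subunit proportions. Obtain absolute pA/pF at a saturating potential, then take F as the kinase group's mean over the basal mean. Expect wild type to gain roughly half again, whereas a PIP2-starved mutant may gain severalfold. Bootstrap the difference in F.

If low basal density is fully restored and surface expression is normal, write "increased PIP2 requirement with slower decay and recovery." Incomplete restoration is ambiguous. Until then, claim only reduced sensitivity to depletion.

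The precedent for this mismatch is narrow, and rescue does not isolate binding from gating, so support the paper's ranking with excised-patch diC8-PIP2 titrations.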